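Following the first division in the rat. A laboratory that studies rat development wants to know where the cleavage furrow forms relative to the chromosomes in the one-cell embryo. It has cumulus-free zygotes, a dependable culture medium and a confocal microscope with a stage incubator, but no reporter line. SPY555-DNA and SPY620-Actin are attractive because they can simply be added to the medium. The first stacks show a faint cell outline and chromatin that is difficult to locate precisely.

More dye or more light would brighten these images, but both can interfere with division. First consider the zona pellucida. It is easily overlooked because it is porous and the probes are small, yet mouse zygotes are reported to label much more strongly after its removal with acid Tyrode's. That is a qualitative finding from a single laboratory, and it is unknown whether the missing coat or the acid is responsible. In the rat, removal is therefore something to test, using the mouse working values as a starting point.

Divide sibling zygotes into two groups and leave one intact. Transfer the others, a few at a time, to acid Tyrode's under continuous observation. Recover each as soon as its zona dissolves and wash it immediately through several drops of culture medium. The mouse procedure uses KSOM, but rat embryos should stay in a medium known to support them. Bare embryos are sticky and easily damaged.

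Incubate each group in 500 µL medium with SPY555-DNA at 1:1,000 and SPY620-Actin at 1:2,000 for 1.5 hours at 37°C in humidified 5% CO₂. Staining is said to be more consistent without an oil overlay. Wash into medium containing each probe at 1:1,500, load the chamber in that medium, and finally cover it with mineral oil.

Exposure must be established for each preparation, because a setting chosen on intact embryos may saturate bare ones. For the comparison, set it on the brighter group, leave room for chromosome condensation, and confirm that the dimmer group is measurable. Then calculate for each channel:

Gain = (zona-free intensity − background) / (intact intensity − background).

This ratio describes the preparation and should not be read as a biological difference.

Finally, compare mitotic timing and cleavage with unstained embryos, both intact and bare, to separate acid injury from dye or light toxicity. Adopt removal if it gives useful extra signal and division remains normal. If the zona has to stay, work with the weaker signal or inject mRNA for a reporter such as tagged histone H2B.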